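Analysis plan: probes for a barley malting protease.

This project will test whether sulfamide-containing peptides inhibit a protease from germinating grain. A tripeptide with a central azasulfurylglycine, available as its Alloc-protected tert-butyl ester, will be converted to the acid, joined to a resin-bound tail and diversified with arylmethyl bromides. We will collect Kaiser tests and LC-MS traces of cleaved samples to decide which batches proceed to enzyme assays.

The primary criterion will be intact fragment incorporation by LC-MS. Activating the acid with hydrogen on its sulfonyl-bound hydrazide nitrogen can leave most chains extended by only the N-terminal residue. Such chains are also Kaiser-negative, so color will never qualify a batch.

To prevent this loss, we will first mask that nitrogen with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. After purification and TFA ester cleavage, coupling will use 1.25 equivalents each of acid, DIC and HOBt for 18 hours. Capping will precede piperidine treatment and alkylation.

Each coupling trace will be searched for the Alloc-bearing deletion at M − 94 − R, where M is the unsubstituted target mass and R is the fragment's C-terminal residue mass. Batches dominated by it will be remade. Because the evidence comes from one peptide family, we will verify a small portion first. After alkylation, we will compare unalkylated, monoalkylated and dialkylated peaks before considering further treatment.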